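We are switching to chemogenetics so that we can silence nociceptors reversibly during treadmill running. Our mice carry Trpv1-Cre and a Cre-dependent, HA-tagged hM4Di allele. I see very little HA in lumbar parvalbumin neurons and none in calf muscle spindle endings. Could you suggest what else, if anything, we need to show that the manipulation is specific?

Map expression in the trunk circuit first. Prenatal Trpv1 activity can leave hM4Di permanently on in proprioceptors supplying the back. This molecularly distinct group is scarce in lumbar ganglia and does not serve the calf, so your checks could miss it.

Measure the HA-positive fraction of parvalbumin/Runx3 neurons at T6-T9. With a reporter cross, look for labeled erector spinae spindle endings and labeled VGLUT1 boutons on median motor column neurons, comparing against calf and lateral column. If these are labeled, running changes could also reflect silenced back proprioceptors, although labeling alone cannot prove that.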